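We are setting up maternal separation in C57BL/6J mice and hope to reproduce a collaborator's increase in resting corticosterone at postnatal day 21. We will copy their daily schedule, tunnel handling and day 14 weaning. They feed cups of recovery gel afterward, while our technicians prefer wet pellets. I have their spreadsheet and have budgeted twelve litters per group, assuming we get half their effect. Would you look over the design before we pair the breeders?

Halving their effect assumes that some of it survives the change of food, and you could spend all those litters finding that none does. Pups on moistened chow can match controls in weight and corticosterone. Low-protein, vitamin-free recovery gel alone tends to leave them lighter, with higher corticosterone, possibly because they are malnourished.

1. Decide what you want to model. For separation with adequate nutrition, keep the pellets, expect little or no resting rise, and consider behavior or stress reactivity. To reproduce the elevation, gel alone has better support, but call it combined separation and nutritional stress.

2. For replication, obtain their product, formulation, amount, feeding window and chow access. Read the composition sheet, because some gels are complete and recipes change. One regimen is one cup for up to four pups, or two for larger litters, replaced every two to three days.

3. Agree with your veterinarian on endpoints that cover failure to grow. Never swap chow for recovery gel to improve growth, and log rescue chow as a treatment change.

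4. Pilot normally reared controls against separated pups on each candidate diet, with several litters each. The evidence comes from one strain at day 21 and identifies no responsible nutrient, so check it in your colony.

5. Calculate litters per group as about 16 × (SD/difference)², using the standard deviation of litter means and the difference on your chosen diet. This gives 80% power at two-sided α = 0.05. If the difference is near zero, change the diet or outcome.

6. To credit daily separation itself, include unseparated pups weaned at day 14 onto identical food.

7. Plot corticosterone against weight for each diet and sex. A rise only in small pups suggests a nutritional contribution without proving it. Normal values on pellets would not mean your technicians did anything wrong.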